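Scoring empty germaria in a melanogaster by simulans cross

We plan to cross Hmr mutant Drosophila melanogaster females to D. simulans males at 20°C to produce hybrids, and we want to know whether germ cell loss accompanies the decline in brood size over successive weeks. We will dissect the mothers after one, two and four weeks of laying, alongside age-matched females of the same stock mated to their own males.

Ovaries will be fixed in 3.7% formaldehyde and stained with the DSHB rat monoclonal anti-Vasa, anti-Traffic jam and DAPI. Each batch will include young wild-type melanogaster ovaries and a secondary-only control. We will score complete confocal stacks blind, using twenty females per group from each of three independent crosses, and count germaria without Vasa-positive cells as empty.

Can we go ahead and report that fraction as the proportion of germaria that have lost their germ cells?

The ovaries you are scoring belong to pure melanogaster mothers, whichever males they mated with. That removes the obvious worries about the antibody recognising simulans Vasa poorly, or about hybrid tissue misexpressing it. Hmr could affect the mothers' germline in its own right, but your age-matched females from the same stock account for that, along with ordinary ageing.

A staining failure could make an occupied germarium look empty, but your controls cover this well. The young ovaries show that each batch worked, Traffic jam shows that antibodies reached the germarium, and complete stacks keep you from missing a cell in another plane. Vasa is normally present from stem cells through cysts, so differentiation should not hide germ cells either. A germarium that has lost its stem cells but still holds cysts will count as occupied, which is correct for the quantity you name.

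The place hybrids could enter is the vial. At 20°C, eggs laid early in the cross become adults in roughly two to three weeks, comfortably before your last dissection. Hybrid daughters look much like their mothers and commonly have rudimentary ovaries with few or no germ cells, and you cannot rely on the Hmr mutation to restore them. A few collected by mistake would add empty germaria at four weeks, only in the interspecific group. Any daughters picked up in the control vials would be young and fertile, widening the difference. Blind scoring would not catch this, and it could recur in all three crosses. Since you are following brood size by week, you probably already move the parents often enough to prevent it.

So yes, go ahead, provided the mothers go into fresh vials at least weekly, so that they never share one with emerging offspring. With that in place, I am confident that the Vasa-negative fraction is a sound measure of the proportion of germaria that have lost their germ cells.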